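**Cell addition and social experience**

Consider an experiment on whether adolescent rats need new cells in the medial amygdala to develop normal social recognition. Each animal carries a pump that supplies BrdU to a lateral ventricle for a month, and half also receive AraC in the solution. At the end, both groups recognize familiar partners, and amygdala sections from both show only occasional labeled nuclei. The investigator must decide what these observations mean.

Calling new amygdala cells rare or dispensable would confuse drug access with biology. Limited evidence suggests that both infused compounds act mainly near the ventricles, so access must be tested.

Repeat the experiment with daily intraperitoneal BrdU, reserving the pump for AraC or vehicle. Restored labeling does not establish inhibition. Calculate suppression, 1 − (mean AraC count ÷ mean vehicle count), in both the amygdala and a periventricular nucleus. Proceed if both respond, and check delivery and dose if neither does. If only the periventricular nucleus responds, validate local infusion or study another target.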